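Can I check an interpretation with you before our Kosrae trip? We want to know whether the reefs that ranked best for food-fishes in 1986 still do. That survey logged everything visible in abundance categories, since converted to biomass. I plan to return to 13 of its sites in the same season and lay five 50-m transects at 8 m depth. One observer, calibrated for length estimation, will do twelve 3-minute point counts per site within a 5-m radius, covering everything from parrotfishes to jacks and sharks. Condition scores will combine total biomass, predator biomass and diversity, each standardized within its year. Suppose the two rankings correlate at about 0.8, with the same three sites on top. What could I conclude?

I'll start with the fish on the reef and ask which ones reach the datasheet. Twelve circles of 5 m radius cover about 940 square metres per site. Resident parrotfishes and surgeonfishes should be reasonably represented, but jacks and sharks may pass outside the circles, avoid the diver or stay deeper than 8 m. The 1986 observers could log anything visible, so I expect the new counts to leave more of those fish out.

Could that create the agreement? Missing a similar fraction everywhere leaves ranks unchanged. Missing different fractions, or occasionally catching one heavy shark in a circle, mostly scrambles them. To manufacture a correlation of 0.8, the new method's errors would have to strongly favour the very sites that led in 1986, and I see no good reason for that. The mismatch would trouble me much more if the rankings disagreed.

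Next, sightings become biomass. The old categories discard detail, and converting lengths to weights magnifies sizing errors, though calibration limits that. Again, I expect this to blur agreement. Predators then contribute to both total and predator biomass, so I'd glance at the ranking without sharks and jacks, but chance encounters decades apart are unlikely to pick the same three winners.

Finally, biomass and diversity become standardized scores. This removes overall differences in scale between methods, but it also discards any island-wide change. Every reef could have lost half its fish and kept its rank.

I would conclude that relative food-fish condition among these 13 sites is much as it was in 1986, and that the three best then are still the best by your index. With 13 sites the correlation is imprecise, with a rough 95% interval of 0.45 to 0.94, but it is convincing, especially across different methods. It doesn't tell you whether those reefs hold as many fish as they did.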